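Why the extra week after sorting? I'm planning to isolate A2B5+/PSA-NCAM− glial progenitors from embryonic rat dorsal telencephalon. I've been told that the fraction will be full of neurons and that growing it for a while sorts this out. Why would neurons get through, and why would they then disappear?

They get through because some neurons in that tissue carry A2B5 themselves. Even a careful sort yields mostly βIII-tubulin+ cells.

They decline because they survive poorly in bFGF medium, so don't swap in PDGF-AA, which keeps them alive. Bench experience suggests they also stick less well to the coating, and dividing progenitors may outgrow them. Whichever effect dominates, the procedure works.

Put your sorted cells on fibronectin/laminin, feed them DMEM-F12 containing Bottenstein–Sato additives and 10 ng/mL bFGF, and start your experiments after seven days and two passages.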